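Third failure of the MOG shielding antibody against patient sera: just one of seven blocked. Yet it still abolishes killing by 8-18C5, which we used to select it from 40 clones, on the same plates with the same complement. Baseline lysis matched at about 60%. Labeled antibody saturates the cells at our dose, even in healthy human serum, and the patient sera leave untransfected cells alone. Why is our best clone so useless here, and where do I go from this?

Most likely you selected a shield for the 8-18C5 epitope, and your patients bind elsewhere. 8-18C5 centers on MOG's FG loop, whereas many patients' antibodies depend on the CC' loop around proline 42. Your controls argue against dose, complement or nonspecific killing.

1. Saturate cells with your clone and measure patient IgG binding, using detection that ignores the shield. Unchanged binding supports different epitopes. If patient serum strips off your labeled shield, you need higher affinity instead.
2. Rescreen all 40 clones on human MOG against two or three resistant sera individually, then confirm on all seven. Clones that failed against a mouse monoclonal may cover the sites patients target, so keep or drop each by how well it blocks killing by patient sera.
3. Combine partial blockers that don't compete with each other, since polyclonal sera may need two or three shields.
4. If none works, map the sera with P42S and H103A/S104E mutants, and select new clones against patient IgG.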